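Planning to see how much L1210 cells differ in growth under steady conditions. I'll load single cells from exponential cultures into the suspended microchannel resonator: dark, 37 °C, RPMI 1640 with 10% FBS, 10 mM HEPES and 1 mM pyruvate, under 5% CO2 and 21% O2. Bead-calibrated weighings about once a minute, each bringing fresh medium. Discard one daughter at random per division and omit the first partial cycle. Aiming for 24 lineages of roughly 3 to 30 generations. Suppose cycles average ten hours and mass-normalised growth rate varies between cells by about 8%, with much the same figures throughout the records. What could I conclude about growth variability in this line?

An 8% difference in specific growth rate, sustained for ten hours, changes final mass by roughly 5 to 6%. Each cycle supplies about 600 weighings, so random reading error is negligible, and any competing explanation must be systematic.

The first candidate is the difference between beads and cells. A constant calibration factor cancels exactly when growth rate is divided by mass. A change in medium density would not cancel, because buoyant mass depends on the small density difference between cell and fluid. However, mimicking this spread would require shifts of roughly 0.003 g/mL within a cycle, equivalent to several degrees of temperature change or substantial evaporation. Neither is plausible with replenished medium at controlled temperature.

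The second is the difference between the device and a flask. A trapped cell has no neighbours and passes through a channel hundreds of times per cycle. Accumulating damage or gradual adaptation should change the cycle length, mean growth rate or spread in later generations. Instead, these figures hold throughout, and ten hours is a normal cycle for healthy L1210 cells. An immediate, constant device effect is not strictly excluded, but it would have to broaden the distribution appreciably while leaving average growth normal, and nothing here suggests that.

The third is unequal record length, since a 30-generation lineage contributes ten times as many cells as a three-generation one. This would matter if slow lineages were preferentially lost, but early and late figures should then differ. Random choice of daughters also avoids selecting the faster sister.

The supported conclusion is that L1210 cells in steady, well-supplied conditions differ by about 8% in mass-normalised growth rate, and that this is a stable, predominantly biological variation. It does not by itself imply permanently fast and slow sublines. Mother-daughter correlations and a comparison of variance within and between lineages would show how long the differences persist.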